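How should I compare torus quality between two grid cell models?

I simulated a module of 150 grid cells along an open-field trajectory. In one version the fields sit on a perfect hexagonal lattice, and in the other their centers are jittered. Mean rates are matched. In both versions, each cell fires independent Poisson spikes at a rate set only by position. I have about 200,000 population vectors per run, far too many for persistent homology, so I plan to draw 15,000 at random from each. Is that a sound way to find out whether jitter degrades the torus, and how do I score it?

Best answer: Yes, random draws will do the job.

The choice of time points becomes a problem when you compare recordings with plain Poisson simulations. Recorded tori show best in the most active vectors, probably because those mark peaks of shared oscillations, whereas Poisson tori show best in random vectors. Your rates depend only on position in both models, so neither has a shared rhythm, and random sampling suits them both. Go ahead as follows.

1. Keep the movement periods and draw 15,000 random vectors from each model, using the same binning and smoothing.

2. Project each subset onto six principal components, reduce it by density to 1,200 points, and compute persistent homology through H2. Hold all settings fixed so that jitter is the only systematic difference.

3. For each barcode B, build a reference R. Keep the two longest H1 bars and the longest H2 bar, and shrink the others to the minimum length in their dimension. Since you want each model's own clarity, lengthen the reference's second H1 bar to match the first.

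4. Calculate Γ = 1 − d(B/u(B), R/u(R)) separately for H1 and H2. Here d is bottleneck distance, and u is the largest difference in births or deaths between any two bars of that barcode. A clear torus needs both scores to be high.

5. Subtract the birth of the longest H2 bar from the death of the longest H1 bar. A clearly positive value supports the loop and cavity existing at the same scale.

6. Run shuffled data through the same pipeline, for instance by shifting each cell's spike train independently in time. This shows what scores arise by chance.

7. Repeat with about 20 fresh simulations and draws per model, and report the distributions.

If the jittered model scores lower by more than the variation between runs, you can attribute the loss to jitter.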